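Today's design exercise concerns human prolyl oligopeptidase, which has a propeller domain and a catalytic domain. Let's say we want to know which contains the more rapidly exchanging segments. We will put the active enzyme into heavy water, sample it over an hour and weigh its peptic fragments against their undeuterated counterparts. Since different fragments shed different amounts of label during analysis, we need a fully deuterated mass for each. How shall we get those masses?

Most of you would unfold one aliquot in deuterated guanidine. But at 6 M and near neutral pH, this enzyme loses certain fragments containing proline and alanine, and you cannot weigh what is missing. It might be cutting itself, though that is unproven.

So add an inhibitor? That's workable, but label this enzyme with a covalent inhibitor bound and its catalytic serine fragment goes undetected. Our control might do likewise.

We therefore make two aliquots, one with KYP-2047 and one with solvent alone, trying the inhibitor ahead of the denaturant first. Both get reductant, our samples' deuterium fraction and 3 hours at 25 °C in 6 M deuterated guanidine, pD 7.4. We quench and run them like the samples, then check each against the undeuterated fragments. That is how we judge dose and rescue, neither of which is established.

Take every surviving fragment, especially the catalytic one, from the solvent aliquot, and take rescued fragments from the inhibited aliquot. If both lack a fragment, revisit inhibition and preparation, report it uncorrected and leave it out of the domain ranking.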